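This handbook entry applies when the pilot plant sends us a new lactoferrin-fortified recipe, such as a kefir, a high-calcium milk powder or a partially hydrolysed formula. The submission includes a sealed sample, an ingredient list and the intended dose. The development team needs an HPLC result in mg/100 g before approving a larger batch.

1. Weigh paired portions and add a known dose of lactoferrin to one. A calibration curve alone cannot detect protein left in the food or missed by the heparin column.
2. Extract both twice with warm 0.2 M phosphate, pH 8, which is enough for many foods. Never assume it suits partially hydrolysed formula, where laboratories' experience is mixed for reasons still unknown.
3. Capture on heparin, wash, elute with buffered 1 M NaCl and quantify. Divide the difference between portions by the dose to obtain recovery.
4. If less than 90% returns, make fresh phosphate containing, per litre, 120.1 g urea (2 M), 4.68 g NaCl (80 mM), 1.49 g disodium EDTA dihydrate (4 mM) and 1.6 mL Tween 20 (0.16%). The complete mixture best frees the protein and favours capture. Binding survives the urea, but much more salt disrupts it.
5. Finish by adjusting to pH 6.0, because this mixture recovers less at 7 or 8.
6. Consider two or three extractions under 100 mg/100 g, as one may leave protein behind.
7. Rerun the pair before reporting. This buffer has only one laboratory's support and may not suit your sample.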